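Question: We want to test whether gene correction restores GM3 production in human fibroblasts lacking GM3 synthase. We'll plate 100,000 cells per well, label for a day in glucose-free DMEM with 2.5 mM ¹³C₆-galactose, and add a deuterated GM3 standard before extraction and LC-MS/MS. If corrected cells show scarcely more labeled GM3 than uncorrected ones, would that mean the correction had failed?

Best answer: Most people would worry about losing GM3 during extraction, but your internal standard will reveal that. My concern is that you're testing an ability while withholding a staple. Working machinery looks broken when its supplies run out. In nematode experiments, high doses of ethanol-dissolved auxin, added to trigger a protein's destruction, also reduce the bacteria the worms eat. Nobody knows quite why, but the missing protein may be blamed for missing meals.

Your corrected cells could likewise have a good enzyme and little to give it. Fibroblasts reportedly label far less in low or zero glucose, despite less tracer dilution, probably because they need glucose for energy, ceramide and sialic acid. The size of the loss is undocumented, but you could discard a successful correction.

Put the tracer in regular 25 mM glucose DMEM, with no starvation step, and include several healthy lines. Sum M+6 and M+12, because over 70% of labeled GM3 carries two heavy hexoses even in that medium. Doubt the correction only if the healthy lines label well and yours stays low.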